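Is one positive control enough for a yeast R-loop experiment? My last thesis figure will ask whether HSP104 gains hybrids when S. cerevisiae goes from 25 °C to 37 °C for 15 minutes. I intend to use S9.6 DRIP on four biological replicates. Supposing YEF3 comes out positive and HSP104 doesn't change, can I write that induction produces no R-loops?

That sentence would mistake "undetected" for "absent". DRIP stays flat at heat-shocked HSP104, yet crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows induced enrichment. The leading explanation is real hybrids that escape DRIP, whether through instability, shortness or scarcity, and the runner-up is enzyme crosslinking to heavily transcribed chromatin without hybrids.

A tagged hybrid-binding-deficient RNase H1 tests between the two, which empty vector alone cannot do. Run R-ChIP with both controls at both temperatures, and base your figure on whether the normal enzyme's rise in percent input exceeds theirs.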